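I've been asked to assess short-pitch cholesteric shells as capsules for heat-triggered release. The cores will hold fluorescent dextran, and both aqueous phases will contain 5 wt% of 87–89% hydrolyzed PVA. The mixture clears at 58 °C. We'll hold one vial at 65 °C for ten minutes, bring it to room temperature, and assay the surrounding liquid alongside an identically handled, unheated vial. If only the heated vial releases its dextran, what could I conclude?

Most people would ask about pipetting damage, but the unheated vial gets the same handling. My difficulty is that one reading comes after two phase transitions, one in each direction. Each changes the liquid on which the protective layer rests, and either could be the moment that protection fails. An endpoint can't tell me which.

Here the layer is partially hydrolyzed PVA, and the shells lose their order at 58 °C and regain it on the way to the assay. Perhaps acetate groups mix into the disordered liquid and get ejected when it reorders, leaving gaps, although that hasn't been tested. I could easily write that the capsules open on heating when they actually stay closed for as long as they're hot. All that this result would support is release at some point in the cycle.

Cooling is the likelier point. At 5 wt%, 80–89% hydrolyzed PVA can carry shells through clearing, only for them to burst within seconds of the cholesteric phase returning. Grades of 98% and above keep them whole, and largely or entirely suppress the anchoring change near clearing. Those observations are qualitative and cover one family of mixtures, so I need to watch ours.

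I'll sample the outer liquid while it's still at 65 °C, and again after cooling. I'll also film a few shells, starting before the temperature drops, and run a matching batch with 5 wt% of 99+% PVA in both phases, dissolved at 90–95 °C. If rupture on cooling is responsible, dextran should appear mainly in the cooled sample with the original grade, and I'll report release on cooling that depends on the stabilizer.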